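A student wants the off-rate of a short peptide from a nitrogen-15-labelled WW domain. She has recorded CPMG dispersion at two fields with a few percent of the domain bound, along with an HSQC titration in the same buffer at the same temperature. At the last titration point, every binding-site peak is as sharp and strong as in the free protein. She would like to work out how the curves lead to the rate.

The usual fit assumes equal free and bound R2, which fails when bound conformations interconvert. Each binding visit then costs extra magnetization that pulsing cannot recover, so the dispersion shrinks, the fitted bound fraction pB falls, and Kd rises.

Here the saturated peaks are sharp, so fit with equal R2. Since kex = kon[free ligand] + koff and pB = kon[free ligand]/kex, it follows that koff = (1 − pB)kex. With total protein P and ligand L, mass balance gives Kd = (1 − pB)(L/pB − P), which she can check against the titration.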